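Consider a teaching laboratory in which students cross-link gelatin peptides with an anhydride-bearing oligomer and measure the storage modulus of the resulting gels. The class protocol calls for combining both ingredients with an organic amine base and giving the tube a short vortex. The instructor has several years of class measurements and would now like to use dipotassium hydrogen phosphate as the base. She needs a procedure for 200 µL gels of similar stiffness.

The new procedure must introduce the oligomer last. Concentrated phosphate produces a white precipitate in peptide solution, and cross-linking that starts before this dissolves leaves a weak, patchy gel. Students should therefore combine 80 µL of 37.5% (w/v) peptide with 20 µL of 0.87 M K₂HPO₄ and mix well for 30 s or more, until no haze remains. They then add 100 µL of 7% oligomer in DMF, vortex for 5 s and cast immediately. Support for this procedure is limited, so the instructor should first check it against the existing recipe.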